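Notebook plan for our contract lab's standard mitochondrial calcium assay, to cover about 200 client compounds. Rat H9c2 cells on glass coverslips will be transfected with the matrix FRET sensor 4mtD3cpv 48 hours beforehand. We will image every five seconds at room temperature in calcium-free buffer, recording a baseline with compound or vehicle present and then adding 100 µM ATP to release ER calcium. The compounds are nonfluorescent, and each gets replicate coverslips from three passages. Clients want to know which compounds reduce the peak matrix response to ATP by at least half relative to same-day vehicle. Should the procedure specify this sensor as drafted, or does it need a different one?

A sensor suits this job if halving the calcium peak produces a clear fall in its signal, so the first thing to consider is saturation. D3cpv is most informative from a few tenths of a micromolar to several micromolar. Mitochondria can exceed that in strongly stimulated cells, which would hide partial inhibition. Here, though, ATP releases a finite ER store in H9c2 cells, with no outside calcium to sustain the rise. A modest transient is expected, and a lower-affinity sensor would sacrifice signal just where the inhibited responses should lie.

Next, think about timing. Five seconds between frames would miss a heartbeat's calcium transient, but these cells do not beat. At room temperature, matrix calcium generally rises over seconds and falls over tens of seconds or longer. Any slight underestimate of the peak should matter little against a twofold effect.

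The compounds could also disturb the measurement itself. They are nonfluorescent, which removes the main optical concern. Some may shift matrix pH, but this sensor's Venus acceptor is fairly tolerant over the usual matrix range, and the baseline already recorded with compound present would reveal large shifts. Taking a ratio largely cancels differences in expression, while 48 hours is a normal allowance for mitochondrial import.

Finally, consider what the clients are asking. A compound could lower the peak by blocking ATP receptors, draining the ER or depolarizing mitochondria. That would matter for a claim about the uniporter, but each is a real reduction in the response they want measured. Same-day vehicle and three passages cover ordinary variation in responsiveness.

Specify 4mtD3cpv and run the procedure as drafted. I am confident it is a suitable sensor for finding compounds that cut the peak matrix response by at least half under these conditions.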